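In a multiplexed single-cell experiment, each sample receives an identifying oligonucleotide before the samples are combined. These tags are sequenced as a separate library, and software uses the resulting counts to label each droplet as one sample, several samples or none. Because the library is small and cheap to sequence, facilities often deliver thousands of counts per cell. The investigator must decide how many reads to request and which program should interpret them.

A depth of thousands is well above the roughly 100 counts per cell that most programs need, and the surplus can do harm. Although HTODemux and GMM-Demux refit their thresholds, their accuracy can peak and then decline as single cells are increasingly classed as doublets. Prefer demux_tags or deMULTIplex2, and reserve additional reads for sparse or noisy libraries.

Before buying reads, calculate the expected share of mixed-sample droplets as D × (1 − Σp²). Here p is each sample's fraction of the pool, and D is about 0.8% per 1,000 recovered cells on standard 10x chips, or half that on high-throughput chips. Next, apply two programs to the full data and to three replicate subsamples at several depths from 0.1% to 50%. Calls that rise beyond expectation are probable errors. This local test matters because the evidence is limited to lipid tags, and antibody tags may differ.

Any change of program requires checks for too few doublets and excess unassigned cells. Default hashedDrops can withhold labels from good cells, whereas lowering its threshold, or using hashSolo, can admit doublets as singlets.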